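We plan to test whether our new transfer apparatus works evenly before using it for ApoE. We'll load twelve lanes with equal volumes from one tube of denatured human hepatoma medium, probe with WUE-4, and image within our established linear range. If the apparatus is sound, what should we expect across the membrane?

Saturated bands could hide uneven transfer, but your imaging range excludes that. You are also using one antibody site to report on a modified protein, and modifications can impede recognition. That distorts comparisons when some samples carry more of them than others.

WUE-4 does under-detect sialylated ApoE after SDS-PAGE, possibly because sugar hides its site. Comparing medium with lysate, or drug with vehicle, therefore calls for neuraminidase and mock digests.

Your lanes, however, all come from one tube. The signal may well be reduced, but by the same factor everywhere, so it cannot create a difference between positions. Expect matching bands, within pipetting scatter. Run the medium as it is, sum the ApoE bands in each lane, divide by the membrane's mean, and look for a reproducible gradient or weak edge.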